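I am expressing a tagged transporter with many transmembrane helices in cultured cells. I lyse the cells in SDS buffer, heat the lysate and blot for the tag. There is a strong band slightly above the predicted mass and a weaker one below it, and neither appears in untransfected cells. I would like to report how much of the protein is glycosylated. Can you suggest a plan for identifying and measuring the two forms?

First find out which band is the monomer. Hydrophobic helices bind SDS atypically, so even a glycosylated transporter can run below its predicted mass. Direct SDS extraction and heating, even at 65°C, can also convert most of it into a sharp aggregate band only about a quarter above the monomer in apparent mass. Your untransfected control cannot exclude this, because those cells have no tagged protein to aggregate.

1. Divide one harvest in two. Freeze-thaw one half with protease inhibitors, and pellet the membranes at 100,000 g for 30 minutes at 4°C.
2. Extract the pellet overnight at 4°C in buffered saline with 1% dodecyl maltoside and inhibitors. Spin again and keep the supernatant.
3. Add reducing SDS sample buffer and leave it overnight at room temperature. Do not heat it.
4. Prepare the other half your usual way, and run the two side by side. This is the deciding comparison. A band that gains signal at the expense of a lower one after harsh treatment is probably an aggregate. Use these lanes to set the size cutoff for your protein.
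5. Hold portions of the mild extract at 37°C for 0 to 2.5 hours. Aggregate bands should grow with time.
6. Only then digest the mild extract with Endo H and PNGase F, denaturing at 37°C. Include a mock digestion, since the incubation can itself cause aggregation. Aggregates can carry glycans, so a shift alone does not identify the monomer.
7. Check the candidate full-length band with antibodies to both ends or by mass spectrometry, and compare it with endogenous protein if you can. Smaller bands seen mainly from one end may be cleavage products.

If gentle preparation leaves the upper band unchanged, it may be a real modified form. Until you know, label both bands as putative, state your extraction conditions and postpone the quantification.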